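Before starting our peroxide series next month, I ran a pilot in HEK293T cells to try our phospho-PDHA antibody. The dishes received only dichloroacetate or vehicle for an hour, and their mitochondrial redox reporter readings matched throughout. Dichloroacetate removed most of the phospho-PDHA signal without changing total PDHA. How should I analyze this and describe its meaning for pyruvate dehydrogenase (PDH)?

Read it the standard way. Divide phospho-PDHA by total PDHA, compare with vehicle across independent cultures, and report reduced inhibitory phosphorylation, consistent with PDH activation.

That inference becomes unsafe when oxidants rise, because oxidation of three cysteines on the DLAT subunit can suppress activity despite dephosphorylation. Your pilot used a kinase inhibitor and left redox state unchanged, so it needs no oxidation experiments.

Labs have had mixed results with the oxidant effect. When you begin adding peroxide, check it by assaying activity directly in buffers free of reductants.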